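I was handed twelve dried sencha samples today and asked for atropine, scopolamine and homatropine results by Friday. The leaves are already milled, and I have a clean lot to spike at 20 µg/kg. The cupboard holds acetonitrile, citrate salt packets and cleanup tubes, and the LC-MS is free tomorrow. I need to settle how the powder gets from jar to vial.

Most people would wet the sencha first, as they would for pesticides. That could cost me much of my signal. Citrate keeps these alkaloids charged, so they would probably settle into the aqueous phase while I collected the organic one. I will therefore give the powder half an hour on the shaker in plain acetonitrile before salting. Since the evidence is slim, I will also run wetted portions of my spiked lot, keeping the acetonitrile volume equal. Water goes into my procedure only if the uncorrected areas favor it.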